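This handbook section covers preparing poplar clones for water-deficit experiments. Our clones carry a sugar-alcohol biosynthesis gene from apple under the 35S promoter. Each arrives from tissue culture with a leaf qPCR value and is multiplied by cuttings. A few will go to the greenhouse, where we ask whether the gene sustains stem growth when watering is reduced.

Transcripts driven by 35S can decline during stress, masking a gene's benefit.

1. Sample all clones and wild type, watered and droughted, in three independent pools each. Match the experiment's severity, stage and timing, since expression then is what counts.
2. Compute ΔCt (transgene Ct minus mean drought-stable reference Ct) to correct for RNA input.
3. Advance clones with the lowest droughted ΔCt, because tissue-culture leaders may fade.
4. Record retention, 2^−(ΔCt droughted − ΔCt watered), as evidence for drought is thin. Losses across clones make a negative result inconclusive.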